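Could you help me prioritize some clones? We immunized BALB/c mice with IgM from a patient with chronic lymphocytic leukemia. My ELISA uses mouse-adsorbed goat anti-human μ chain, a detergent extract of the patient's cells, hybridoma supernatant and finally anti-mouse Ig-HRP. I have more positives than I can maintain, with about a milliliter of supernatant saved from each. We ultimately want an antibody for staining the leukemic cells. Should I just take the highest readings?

High readings arise in this format in two ways. The mouse antibody may bind the patient's captured material, or the goat coat may bind the mouse antibody because it is an IgM. That second route can survive adsorption, probably because mouse Ig adsorbents contain little μ chain. Your conjugate reports both, so brightness cannot guide you.

Spend your saved supernatant as follows.

1. Coat with F(ab')2 anti-human μ and detect with protein G-HRP, which leaves IgM unseen. Do not reuse your whole goat antibody, which protein G binds.
2. Repeat your existing ELISA beside it, so that weak IgGs are not lost.
3. In both, run everything with and without extract, including irrelevant mouse IgM, irrelevant IgG and a known IgG against human IgM. My advice rests on limited evidence, and these controls test it on your lot.
4. Isotype, and prioritize extract-dependent IgGs positive in both assays. Assess any IgMs on antigen coated straight onto plastic.
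5. Verify your choices on purified IgM, the leukemic cells and an IgM-negative line.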